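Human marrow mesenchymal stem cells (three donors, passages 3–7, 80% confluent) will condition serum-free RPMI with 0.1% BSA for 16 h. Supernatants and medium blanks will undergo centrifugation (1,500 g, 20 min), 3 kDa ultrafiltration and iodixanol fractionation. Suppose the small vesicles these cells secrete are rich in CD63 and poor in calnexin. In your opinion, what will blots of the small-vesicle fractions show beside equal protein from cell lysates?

Iodixanol separates material by density, banding small vesicles away from most soluble protein, including BSA, after the low-speed spin has removed cells and large debris. CD63 is sorted into these vesicles, whereas calnexin resides in the endoplasmic reticulum.

Extensive death in serum-free medium could add calnexin-bearing fragments, but marrow mesenchymal cells at this confluence generally tolerate 16 hours without serum well. The few that die should contribute little to the purified fractions.

At equal protein, I expect the small-vesicle fractions to show a stronger CD63 signal than the lysates, as a broad smear at roughly 30–60 kDa. Calnexin, near 90 kDa, should be strong in lysates and faint or absent in vesicles. Blanks should show neither.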